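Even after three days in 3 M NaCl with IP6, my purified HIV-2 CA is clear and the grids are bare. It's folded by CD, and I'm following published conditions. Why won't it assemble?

My best bet is the NaCl. HIV-2 CA is sensitive to the anion, and can stay unassembled in chloride, even with IP6, yet assemble within minutes in glutamate. This may not hold in every lab, so test both salts side by side.

Dialyse out any NaCl, then set up 200 µM CA in 50 mM potassium HEPES, pH 7.0, with 1 M potassium glutamate and 1 mM IP6, adding protein last. Adjust the IP6 stock's pH first, as it can overwhelm the buffer. Incubate at 37 °C, sampling after an hour and overnight. Stay at pH 7.0 for cones and tubes, because the pH 6 used for HIV-1 cones tends to give small spheres with HIV-2. HIV-1 CA makes a useful positive control. Try 400 and 800 µM CA as well to test the next likeliest cause, too little protein, since waiting won't help below the critical concentration.

If everything stays clear, get an intact mass. A retained methionine or tag remnant before the first proline prevents the mature N-terminal hairpin from forming properly, and CD won't reveal that. The fix is a construct that leaves proline exposed. The mass will also reveal clipping, and it's worth comparing your isolate and protein concentration with the published ones.

Check cloudy reactions by EM, since aggregates also scatter light. Before calling any reaction negative, spin it and examine the resuspended bottom few microlitres on a freshly glow-discharged grid. Should correct protein still refuse, templating C-terminally His-tagged CA on nickel-chelating liposomes with IP6 is a good fallback for obtaining lattice.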